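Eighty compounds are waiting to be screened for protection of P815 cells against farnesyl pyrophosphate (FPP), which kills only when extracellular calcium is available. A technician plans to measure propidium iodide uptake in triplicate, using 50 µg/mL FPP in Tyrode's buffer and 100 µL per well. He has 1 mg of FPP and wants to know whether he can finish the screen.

**1. Why is his plan wasteful?**

The calcium in Tyrode's can precipitate FPP, probably reducing delivery. He would need 1.2 mg before counting controls.

**2. What should he do instead?**

He should wash away calcium, give the cells FPP in 0.9% NaCl for 10 minutes, then add CaCl₂ to 2 mM and read immediately.

**3. Will his supply stretch?**

It probably will, since responses should begin around 9–12 µg/mL rather than 30–60. He should titrate first and test both orders in saline, because other buffer differences may contribute.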